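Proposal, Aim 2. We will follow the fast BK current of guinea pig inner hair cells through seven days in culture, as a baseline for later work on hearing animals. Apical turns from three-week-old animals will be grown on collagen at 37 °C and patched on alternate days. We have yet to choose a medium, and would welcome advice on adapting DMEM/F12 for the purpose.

Review. This aim treats cells that have spent a week away from their native surroundings as representatives of the adult. Some mature properties last only while a signal from those surroundings keeps arriving. Remove it, and a cell can stay alive while reverting to an earlier state.

For inner hair cells, that signal is the depolarising current through transducer channels open at rest. Their bundles normally sit in endolymph, which has very little calcium, and the roughly 1.1 mM in DMEM/F12 would close most of those channels. The proposed baseline could thus turn out to be a record of regression.

Post-hearing gerbil cells remain recordable for at least eight days, yet in ordinary medium they lose BK current by about day 5 and regain the immature inward rectifier I_K1, which reaches about 100 pA by day 8. Lowering calcium helps preserve their BK current. In guinea pigs I can only suspect the same, and survival itself needs checking.

I recommend a pilot with half the explants in ordinary medium and half at 40 µM free calcium, using roughly 2.2 mM HEDTA and verifying the free concentration. Compare both with acute tissue on days 2, 5 and 7, and adopt the buffered medium if it retains more BK current.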